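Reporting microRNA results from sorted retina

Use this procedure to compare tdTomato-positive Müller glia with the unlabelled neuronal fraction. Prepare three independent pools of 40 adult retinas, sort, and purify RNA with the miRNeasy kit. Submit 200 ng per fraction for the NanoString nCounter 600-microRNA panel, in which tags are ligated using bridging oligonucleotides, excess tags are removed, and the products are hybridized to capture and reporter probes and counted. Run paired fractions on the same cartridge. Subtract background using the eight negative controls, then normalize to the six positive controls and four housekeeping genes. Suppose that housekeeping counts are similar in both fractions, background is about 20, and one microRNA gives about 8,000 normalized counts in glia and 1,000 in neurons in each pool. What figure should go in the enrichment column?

The nCounter assay counts individual tagged molecules without amplification. Ligation and hybridization efficiencies vary with sequence, so equal amounts of two different microRNAs can give different counts. For a single microRNA, however, the same bridge, tag and probes are used in both fractions, and that efficiency cancels in the ratio. To distort the enrichment, the assay would have to treat this sequence differently in glial and neuronal RNA. With identical purification, equal input, a shared cartridge and similar housekeeping counts, there is no reason to expect that here.

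Both signals are well clear of background, the lower by about fiftyfold, and background has already been subtracted. Divide the normalized glial count by the normalized neuronal count: 8,000 / 1,000 = 8.

Enter **8-fold enrichment in Müller glia relative to neurons**, or 3 if the column uses log2 values. Calculate the ratio for each of the three pools, and report their geometric mean and range alongside the counts.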